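It is easy to conclude that B cells respond well to the cytokine IL-13 because their signalling protein STAT6 is promptly phosphorylated. But a truncated receptor, abundant in some donors, permits that step while damping what follows. Those donors can rank highly at thirty minutes and poorly the next day.

In general, a measurement taken partway along a process is blind to failures beyond it.

**Exercise**

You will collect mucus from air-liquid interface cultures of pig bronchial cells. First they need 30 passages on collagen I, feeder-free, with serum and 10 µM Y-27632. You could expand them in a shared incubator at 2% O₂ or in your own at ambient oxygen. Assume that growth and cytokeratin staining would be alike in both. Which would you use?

**Solution**

The apparent tie rests on properties measured before the demanding stage begins. Growth and cytokeratin correspond to STAT6 phosphorylation, and weeks of mucus production correspond to the next day's response. Calling the incubators equivalent could therefore cost you the whole collection.

Which one fails has to be learned from the cells themselves. After expansion in ambient oxygen, late-passage cultures almost always round up and detach within about two weeks at the interface. Nobody knows why. The comparison also has a limit: a later readout repairs the donor ranking, but here it only reveals the loss, and low oxygen during differentiation cannot reverse it.

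Use the 2% incubator from isolation onward. Seed inserts at 200,000 cells/cm², allow two to four days for confluence, then feed from below only. Differentiate in your ambient incubator with Y-27632 retained, and confirm attachment and mucin staining in three-week pilot inserts before scaling up.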